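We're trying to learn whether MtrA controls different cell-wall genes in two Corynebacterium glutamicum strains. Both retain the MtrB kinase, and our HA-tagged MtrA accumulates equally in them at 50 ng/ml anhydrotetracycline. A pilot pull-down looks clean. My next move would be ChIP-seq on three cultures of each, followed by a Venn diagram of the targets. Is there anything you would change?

Run both strains at 50 and 200 ng/ml. Despite equal protein, phosphorylation may differ roughly fivefold, obscuring sites in either strain. Measure it at each dose as shifted over total MtrA on Phos-tag gels, keeping extracts cold and unboiled.

Using identical thresholds, score sites as shared when each strain passes at either dose. Interpret individual enrichments alongside phosphorylation, with promoter and non-promoter peaks separated, and never equate peak number with activity. Evidence is limited and mixed between labs, so test MtrA's response by repeating ChIP-seq without MtrB in the more phosphorylated strain.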